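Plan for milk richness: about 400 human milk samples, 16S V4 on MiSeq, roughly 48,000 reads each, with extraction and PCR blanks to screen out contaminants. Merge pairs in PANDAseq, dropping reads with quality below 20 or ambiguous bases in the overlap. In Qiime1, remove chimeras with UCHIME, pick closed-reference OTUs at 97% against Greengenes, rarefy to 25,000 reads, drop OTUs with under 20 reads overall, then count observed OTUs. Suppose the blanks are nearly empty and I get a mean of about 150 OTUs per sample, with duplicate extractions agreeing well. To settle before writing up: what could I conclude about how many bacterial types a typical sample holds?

Let's ask what can create an OTU here. Nearly empty blanks make reagent contamination an unlikely main source, but they cannot reveal errors made while copying and sequencing real milk DNA.

Our quality filter leaves PCR substitutions, some miscalls and the chimeras UCHIME misses. We might expect 97% clustering to absorb these, since it allows about seven differences across V4. However, closed-reference picking matches each read separately to Greengenes, where many references are nearly identical over this short region. A base or two can send a read to a neighbouring reference, so one abundant Streptococcus or Staphylococcus can populate many OTUs.

Is that enough to matter? If roughly 0.5% of our 25,000 reads are misassigned, we have 125 stray reads, enough to add dozens of OTUs. The 20-read cutoff barely protects us because it applies across ten million reads: an artefact appearing once in just 5% of samples survives. Duplicate extractions will also agree, because the same dominant organisms generate similar errors, and rarefaction merely equalizes the opportunity for them.

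We can conclude that this pipeline reproducibly yields about 150 OTUs at this depth, but that probably overstates the distinct sequence types detected, possibly severalfold. Missing references and species sharing V4 sequences pull the other way, with no reason to cancel the inflation. Before giving a biological count, we should denoise the raw reads with DADA2 or Deblur and run a known mock community through both pipelines. A typical count in the tens would be unsurprising.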